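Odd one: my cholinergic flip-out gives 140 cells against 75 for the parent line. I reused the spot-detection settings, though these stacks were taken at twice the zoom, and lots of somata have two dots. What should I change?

Change the spot diameter first, because you're almost certainly counting many cells twice. At twice the zoom with the same frame size, each soma is twice as many pixels wide, so a detector set in pixels finds two peaks within it.

1. Check the voxel size in both sets of stacks against the acquisition metadata. If your settings are in pixels, double the XY diameter and minimum separation. If they're in microns, they should have transferred, so look for calibration lost or overwritten during export. Leave the Z settings alone unless the step changed.
2. Measure about ten somata and set the diameter to their typical width, often 3 to 6 µm for fly neurons. If your software has a minimum separation setting, start at about 70% of that.
3. Reset the quality threshold, since scores change with detection scale. If pairs remain with membrane GFP, the finer sampling may be resolving opposite sides of the ring. Apply a Gaussian blur with a sigma of 0.5 to 1 µm, or bin 2 by 2 in XY to match the parent stacks. Dots sitting above one another call for a larger Z diameter instead.
4. Hand-count two or three stacks from each genotype and compare the overlays, aiming for agreement within about 10%. Look closely at tight clusters to make sure you haven't started merging neighbours, then rerun the batch with fixed settings.

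Don't simply halve 140, as not every cell will have been split. Don't tune towards 75 either, because a flip-out can label cells outside the parent pattern. Its reporter may be more sensitive, leaky or, depending on the design, preserving developmental expression. If the hand count still clearly exceeds the parent's, compare cell positions and projections between genotypes and check a no-FLP control. If the hand count is sensible but the detector keeps splitting cells, use Cellpose on these stacks and a nuclear reporter for future crosses.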